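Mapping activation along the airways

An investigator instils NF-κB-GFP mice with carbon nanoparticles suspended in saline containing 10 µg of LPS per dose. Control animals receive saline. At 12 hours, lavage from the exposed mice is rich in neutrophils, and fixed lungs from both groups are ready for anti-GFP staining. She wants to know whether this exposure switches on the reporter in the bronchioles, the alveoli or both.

Staining is a suitable way to answer her question. It becomes unreliable after mild sterile stimuli, such as endotoxin-free carbon alone, when an inflamed lung can show no GFP and responders must be identified by qPCR of purified cells. These animals, however, received a substantial dose of LPS, which produces the strong activation that the reporter readily displays.

She should therefore proceed with the sections. Exposed and saline lungs are stained in one batch, alongside a slide without primary antibody. Markers for club cells, type II cells and macrophages identify the positive cells. Fields are sampled systematically and imaged at fixed settings, with the threshold set from the saline group. For each cell type and region, she divides the number of GFP-positive cells by the number counted, then compares groups with the mouse as the replicate.

The resulting map shows where the combined exposure activates the reporter, and no cell isolation is needed to support it. It does not separate the contribution of carbon from that of LPS.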